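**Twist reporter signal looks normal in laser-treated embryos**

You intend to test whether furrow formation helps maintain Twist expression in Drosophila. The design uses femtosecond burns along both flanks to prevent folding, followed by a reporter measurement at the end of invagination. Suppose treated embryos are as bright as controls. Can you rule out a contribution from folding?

You first need evidence that folding stayed blocked. Burns focused 2–5 μm inside the epithelium restrain it, then give way, permitting delayed invagination. Those at its junction with the vitelline membrane can hold throughout. This distinction rests on informal bench observation.

Repeat with the focus on that junction, correcting for curvature along each row. Capture images every 15–20 s and check every anchor's kymograph for release or torn ectoderm. Compare Twist in controls with Twist in continuously held embryos, and list the escaped embryos separately.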